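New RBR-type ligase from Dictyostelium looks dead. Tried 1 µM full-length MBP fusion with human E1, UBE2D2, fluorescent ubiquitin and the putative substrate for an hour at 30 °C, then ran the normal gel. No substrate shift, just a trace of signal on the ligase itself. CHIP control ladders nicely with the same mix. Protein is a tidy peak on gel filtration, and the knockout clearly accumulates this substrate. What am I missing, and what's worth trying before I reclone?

Your ligase is most likely autoinhibited, as most full-length RBRs are, including Parkin, HHARI and HOIP. The E2 is the next suspect. CHIP shows that your reagents work, but not that UBE2D2 suits this ligase. I would try these with your existing protein.

1. Look for the missing activator. Compare the domains and an AlphaFold model with known RBRs to see what covers the RING2 catalytic cysteine. An Ariadne domain suggests adding a neddylated cullin-RBX1 complex, while a Parkin-like protein suggests phospho-ubiquitin. Otherwise, try M1, K48 and K63 diubiquitin at 10 to 20 µM, since several RBRs are activated by particular linkages.

2. Try UBE2L3 at 1 to 2 µM, and the Dictyostelium counterpart if available. It transfers ubiquitin to cysteine and is the preferred partner of many RBRs.

3. Cleave off MBP if you can, and run at 22 °C, because 30 °C is heat stress for Dictyostelium. Use up to 5 µM ligase with 0.5 mM TCEP and no EDTA, sampling out to three hours.

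4. Check whether sample preparation destroys the product. Some RBRs make ester linkages to serine, threonine or sugars, which can be lost on boiling. Split a reaction into unheated non-reducing, DTT-treated and hydroxylamine-treated portions on a Bis-Tris gel. DTT removes thioesters, alkaline hydroxylamine also removes oxyesters, and lysine linkages survive both. This will also identify your trace signal.

5. Consider that the substrate may need a modification or adaptor, or accumulate indirectly in the knockout.

The quickest first experiment is a substrate-free discharge assay. Precharge both E2s, stop charging with apyrase, and follow loss of loaded E2 over 30 minutes on non-reducing gels, with and without ligase and activators. Brisk ligase-dependent discharge points to the substrate or product stability, while none points to activation or the E2.

If everything is negative, add knockout lysate to supply missing partners. Then reclone the RING1-IBR-RING2 core, with a catalytic cysteine mutant alongside as your control.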